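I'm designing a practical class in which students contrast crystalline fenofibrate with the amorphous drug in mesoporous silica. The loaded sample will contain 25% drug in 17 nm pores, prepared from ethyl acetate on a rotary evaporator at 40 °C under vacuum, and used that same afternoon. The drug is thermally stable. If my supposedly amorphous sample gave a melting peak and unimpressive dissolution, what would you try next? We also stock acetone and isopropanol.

People usually blame ageing in storage, but a sample used the same afternoon has had hardly any.

I'd look at the period when the liquid is shrinking and the solute has yet to settle on its support. Two things can then happen to a molecule: it can be adsorbed, or it can join a crystal. Lower temperatures generally bring saturation forward, giving crystals an earlier start.

That is probably what happens to fenofibrate in a 40 °C vacuum evaporation, which leaves some crystals and slows release. Your students would be comparing crystals with a partly crystalline mixture, and would underestimate what the amorphous form can do. Working through your other solvents could waste days, because evaporation temperature can matter more than which one you pick.

Keep the ethyl acetate, and keep 25%, which pores of that size can accommodate. Remake the sample with the evaporator vented to atmospheric pressure, turning at about 50 rpm, and the bath hot enough to boil the solvent at 77 °C. Leave the pump off until you see no liquid, since running it would cool the mixture however hot the bath. Finish with half an hour below 10 mbar and check residual solvent. Before the class, confirm the powder's state by both calorimetry and diffraction, which can catch traces that give no melting peak.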